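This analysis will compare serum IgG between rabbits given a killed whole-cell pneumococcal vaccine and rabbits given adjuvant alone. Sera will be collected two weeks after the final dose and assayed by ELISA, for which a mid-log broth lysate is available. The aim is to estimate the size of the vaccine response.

Broth lysate understates carriage responses in mice and adult humans, whose sera generally bind biofilm lysate from a good biofilm former more strongly. Because this is not established for vaccination, we will check it first.

A few sera per arm, plus negative control serum, will be titrated on broth and 24-hour biofilm lysates of the strong former TIGR4, lysed identically and coated separately at 2 µg/mL. Should biofilm lysate increase signal relative to the control or change the difference between arms, we will analyze every rabbit on both coatings.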